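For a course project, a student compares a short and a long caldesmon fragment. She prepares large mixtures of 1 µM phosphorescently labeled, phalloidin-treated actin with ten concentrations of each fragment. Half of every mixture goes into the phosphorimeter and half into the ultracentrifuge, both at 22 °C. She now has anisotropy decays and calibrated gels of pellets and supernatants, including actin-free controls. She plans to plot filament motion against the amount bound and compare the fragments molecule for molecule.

**Question 1. Can her gels supply the occupancies for that plot?**

Yes. Occupancy becomes doubtful when constants fitted at one actin concentration are used to predict binding at another. That prediction can fail for one construct while holding for a close relative, even after allowing for ligand depletion. Her pellets and decays, however, come from the same mixtures at the same temperature, for both fragments at every point. She needs no further binding experiment. She subtracts the fragment that sediments without actin, then divides moles of pelleted fragment by moles of pelleted actin to obtain v.

**Question 2. How does she get from the decays to an effect per molecule?**

She takes the initial anisotropy r0 and the final anisotropy r∞ from each decay and calculates the angular amplitude:

θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

She pairs each angle with v from the other half of its mixture and fits each fragment's series to

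θ(v) = θsat − (θsat − θ0)(1 − v)^n.

Here θ0 belongs to actin alone, θsat belongs to fully affected actin, and n estimates how many protomers respond to one bound fragment. On sparsely occupied filaments, the effect per molecule is n(θ0 − θsat). She should list both factors, since a fragment can hold protomers more tightly, influence more of them, or do both.

**Question 3. What must she establish before saying that either effect spreads along the filament?**

The curve must describe her points clearly better than a straight line does, and even then n is approximate. She should also look for bundles, which can restrict motion in their own right. To do so, she measures turbidity and FRET between separately labeled filaments with each fragment present, including 20 mM MgCl2 as a positive control. Both readings are useful because loose bundles may escape FRET. If these checks pass, she can report the comparison as planned.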